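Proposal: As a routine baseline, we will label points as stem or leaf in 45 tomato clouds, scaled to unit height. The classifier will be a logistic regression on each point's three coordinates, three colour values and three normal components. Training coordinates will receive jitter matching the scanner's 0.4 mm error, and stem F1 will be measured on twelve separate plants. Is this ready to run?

Review: I paused at the pairing of a small dataset with very gentle noise. A model with capacity to spare can remember individual examples, and slight perturbations leave them recognisable. This probably explains why PointNet++ gains almost nothing from scanner-sized jitter on such data, yet can gain about 15 points of stem F1 when jitter reaches 4-11% of plant height.

For that to apply, however, the model must be able to store where particular plants have their stems. Yours has nine weights and an intercept, shared across every point of 45 plants. A single flat decision boundary cannot hold those layouts, so there is no such memorisation for heavy noise to break.

The baseline is ready. Keep the jitter as written and score the twelve separate plants.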